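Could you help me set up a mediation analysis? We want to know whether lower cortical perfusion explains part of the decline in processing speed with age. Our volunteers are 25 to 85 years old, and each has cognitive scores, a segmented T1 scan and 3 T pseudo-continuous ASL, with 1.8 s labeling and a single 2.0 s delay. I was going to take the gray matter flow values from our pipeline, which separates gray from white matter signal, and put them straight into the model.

Recompute the flow values first. Labeled water reaches cerebrospinal fluid (CSF) even at your delay, and a two-tissue pipeline credits that signal mostly to gray matter, inflating it by roughly 10%. Because sulci widen with age, this error could distort the very path you are testing.

1. Resample gray matter, white matter and CSF fractions onto the ASL grid.
2. In each 5×5 in-plane neighborhood, fit the difference signal by least squares: ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF. Each p is a fraction, and each m is an unknown pure signal.
3. Quantify flow from mGM and use that as your mediator.
4. Repeat without CSF, plot the relative difference against age, and see whether the indirect effect changes.

Keep mCSF out of the mediation model. It absorbs signal from sulcal arteries, so it cannot represent blood–CSF exchange, and it is unstable where fluid is scarce.

Expect a somewhat smaller adjustment with your single delay. Better accuracy is established only in simplified simulations, so confirm that estimates fall mainly beside sulci and ventricles.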